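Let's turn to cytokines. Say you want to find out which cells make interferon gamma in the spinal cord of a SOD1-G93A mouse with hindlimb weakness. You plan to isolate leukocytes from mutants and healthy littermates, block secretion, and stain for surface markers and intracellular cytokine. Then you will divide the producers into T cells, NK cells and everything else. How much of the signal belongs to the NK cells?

Your answer is only as good as the name you put on each cell. If you call everything CD45+CD3−NK1.1+ an NK cell, you have done nothing to keep myeloid cells out. In these diseased cords, microglia and other myeloid cells that stain for NK1.1 turn up more often than in wildtype. You could credit their signal to the wrong lineage. We can say that the staining happens with one panel, possibly others, and labs don't all get the same answer. So find out what yours does.

Along with your viability dye and Fc block, put in CX3CR1, F4/80, CD11b and NKp46. Bring fluorescence-minus-one and isotype tubes for NK1.1 background, and spleen as a positive control. Now backgate your supposed NK cells in both groups. Are they CD45-intermediate and CX3CR1-positive? Those are microglia. Are they CD45-high and F4/80-positive? Those are other myeloid cells. Move any you find into their own categories.

Could you just dump CD11b? No, because mature NK cells have it too. Credit interferon gamma to NK cells only when the producer is nonmyeloid and NKp46 backs up its identity.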